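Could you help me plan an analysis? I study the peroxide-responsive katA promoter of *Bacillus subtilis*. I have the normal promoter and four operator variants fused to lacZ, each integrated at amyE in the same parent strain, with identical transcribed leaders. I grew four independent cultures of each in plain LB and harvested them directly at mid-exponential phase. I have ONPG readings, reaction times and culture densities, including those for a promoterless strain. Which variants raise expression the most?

Compare each variant's background-subtracted activity with that of the normal promoter. The enzyme readings you already have will answer your question.

Such ratios become misleading when cells are dosed with oxidants, which can damage β-galactosidase and hide a different share of the response for each agent. That kind of experiment needs transcript measurements and tests of the reporter. Although your promoter responds to peroxide, your cells came straight from plain LB and share one genetic background, so there is no treatment to damage the enzyme.

Work through the data in this order.

1. Check that the absorbances lie within the instrument's linear range and that harvest densities were similar. Growth phase affects katA expression, so replace any culture that overgrew.
2. Calculate Miller units as 1000 × A420 / (t × V × OD600), where t is the reaction time in minutes and V is the culture volume assayed in millilitres. This form assumes that you spun out the debris and read against a reagent blank.
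3. Subtract the mean activity of the promoterless strain from every value. If the normal promoter is barely above background, report differences in units, since a tiny denominator makes ratios unstable.
4. Otherwise, divide each corrected value by the corrected mean for the normal promoter. This gives the fold change in expression.
5. Plot all four cultures for each construct, averaging any repeated readings of one culture first. For a formal comparison, run an analysis of variance on log activities, followed by Dunnett's test against the normal promoter.
6. Rank the variants by fold change and give confidence intervals. Leave the order open where differences are within the scatter.

Describe the outcome as expression during exponential growth in LB, since that is the condition you measured.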